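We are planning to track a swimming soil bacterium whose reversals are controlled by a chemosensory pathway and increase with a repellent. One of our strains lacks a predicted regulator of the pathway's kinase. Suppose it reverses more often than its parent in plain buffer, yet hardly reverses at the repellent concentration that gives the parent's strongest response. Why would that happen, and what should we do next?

Losing a brake can produce that pattern. It is known in surface-moving Myxococcus xanthus, where disabling the inhibitory receiver domain of FrzE raises reversals under weak input and stops them under strong input. A hyperactive receptor also sharply reduces that mutant's reversals, so chemical toxicity cannot be the whole explanation. The mechanism is unsettled. Too much signal may disable the switch, or the domain may be needed to reset it.

For your swimmer, this is a possibility to test. Measure mutant, parent and a pathway null with no repellent and at a quarter, half and all of the parent's saturating concentration. Check that swimming persists and that your frame rate resolves brief reversals.

If the curves cross, try a hyperactive receptor without repellent, provided you can make one. The first thing to try for restoring reversals is deleting a nonessential positive regulator and titrating again. Recovery would support excess signaling without establishing it.

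If the high start and collapse hold up, publish the full curve and do not describe the protein as a required activator.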